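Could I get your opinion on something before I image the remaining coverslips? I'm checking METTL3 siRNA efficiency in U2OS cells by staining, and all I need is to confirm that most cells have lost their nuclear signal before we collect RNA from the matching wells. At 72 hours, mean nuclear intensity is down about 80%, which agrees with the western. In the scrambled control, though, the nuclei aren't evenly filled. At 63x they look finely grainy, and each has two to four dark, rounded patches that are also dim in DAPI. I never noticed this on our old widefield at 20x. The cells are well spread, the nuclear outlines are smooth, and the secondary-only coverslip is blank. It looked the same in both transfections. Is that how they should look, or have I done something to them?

That's how they should look. The dark, rounded patches are almost certainly nucleoli, which are dim in DAPI because they contain relatively little DNA, and a few per nucleus is typical of U2OS. METTL3 sits mainly in the surrounding nucleoplasm, where a finely grainy or speckled pattern is normal. At 20x on the widefield, lower resolution and out-of-focus light would have smoothed over both features.

An 80% drop that agrees with the western, along with a blank secondary-only control, is good evidence that the staining is specific and the knockdown worked.

Go ahead and image the remaining coverslips with identical settings, keeping the scrambled nuclei below saturation and choosing fields in DAPI. A 20x or 40x objective is enough and gives you more cells per field. If you segment automatically, fill holes in the DAPI masks so that nucleoli are treated consistently. Since a mean can hide a minority of untransfected cells, count the fraction of 100 to 200 knockdown nuclei that fall below the control range. If most do, collect your RNA.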